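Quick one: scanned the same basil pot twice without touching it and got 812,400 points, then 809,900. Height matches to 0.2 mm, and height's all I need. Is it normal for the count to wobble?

Yes, that's normal. The difference is 2,500 points, or about 0.3%. Points along leaf edges and on surfaces seen at a glancing angle sit close to the scanner's acceptance threshold, so sensor noise or a slight leaf movement decides whether they're kept each time.

With height agreeing to 0.2 mm, your repeatability is ample for basil, so carry on scanning with the same settings.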